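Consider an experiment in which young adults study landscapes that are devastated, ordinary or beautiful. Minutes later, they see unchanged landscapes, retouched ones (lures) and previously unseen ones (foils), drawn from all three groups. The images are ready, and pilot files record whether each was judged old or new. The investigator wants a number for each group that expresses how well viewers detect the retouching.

Offer "similar" alongside "old" and "new", and score each viewer's groups as P(similar | lure) − P(similar | foil).

To see why, suppose a lure retrieves its original with probability r, after which the change is noticed with probability d. Ignoring guesses, two choices give P(new | lure) = rd + (1 − r). The second term is retrieval failure, so poorer retrieval can raise apparent success.

With three choices, ideally rd goes to "similar" and 1 − r stays with "new". Subtracting the group's foil rate approximately corrects for guessing. Raising r increases one term and decreases the other, so the two responses can rank emotional and neutral landscapes oppositely.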